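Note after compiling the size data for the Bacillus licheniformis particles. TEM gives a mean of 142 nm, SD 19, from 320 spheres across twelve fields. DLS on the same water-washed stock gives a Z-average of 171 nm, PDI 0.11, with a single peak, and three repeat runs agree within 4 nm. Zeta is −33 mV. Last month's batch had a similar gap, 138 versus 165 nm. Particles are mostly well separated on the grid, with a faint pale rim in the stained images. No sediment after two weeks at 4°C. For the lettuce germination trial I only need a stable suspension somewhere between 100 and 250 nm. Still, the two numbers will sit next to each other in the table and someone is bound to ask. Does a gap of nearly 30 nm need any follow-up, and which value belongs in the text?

No follow-up is needed. A DLS value about 20% above the TEM mean is normal for biogenic particles, and both sit comfortably within my 100 to 250 nm window. Two things account for the gap:

1. DLS is weighted by scattering intensity, so larger spheres count for more, whereas my TEM mean counts each equally. With an SD of 19 nm, that explains roughly 10 to 15 nm.
2. DLS includes the hydrated coating, whereas TEM measures the dry, dense core. The pale rim is consistent with a layer of protein or polysaccharide.

The low PDI, single peak, repeatable runs, zeta of −33 mV and lack of sediment all indicate a stable suspension, and last month's batch showed almost the same offset.

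In the text I'll give the TEM value as the particle size: "The particles measured 142 ± 19 nm by TEM (mean ± SD, n = 320), with a hydrodynamic diameter of 171 nm in water (Z-average, PDI 0.11)." A table footnote should head off the question: "DLS values are intensity-weighted and include the hydrated surface layer."

The stock is ready for the lettuce trial. If I dilute it in anything other than water, I'll take one DLS reading in that medium, since salts can cause aggregation.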